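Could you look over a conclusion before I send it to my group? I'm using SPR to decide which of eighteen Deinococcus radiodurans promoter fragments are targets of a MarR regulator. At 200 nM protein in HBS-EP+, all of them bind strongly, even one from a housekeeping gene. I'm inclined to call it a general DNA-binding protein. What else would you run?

Calling it a general DNA binder could mislabel a specific repressor that has oxidized. Your buffer has no reductant, and one cysteine per chain can suffice for strong signals everywhere, probably through disulfide-bridged multimers.

Check the sequence. If cysteine is present, reduce the protein beforehand and rerun at 200 nM with fresh 1 mM DTT in both diluent and running buffer. Postpone dilution, extra salt and competitor. If only a few fragments survive, pursue those, and begin future screens with DTT. Precedent is scant, so also look for reductant-sensitive larger bands on a nonreducing gel.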